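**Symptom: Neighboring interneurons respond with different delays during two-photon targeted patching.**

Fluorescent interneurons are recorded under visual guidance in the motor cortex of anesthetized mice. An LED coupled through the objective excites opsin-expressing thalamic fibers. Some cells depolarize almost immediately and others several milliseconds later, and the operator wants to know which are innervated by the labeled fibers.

**Cause:** Illuminated fibers excite their own targets, which can fire and excite other cells.

**Action:** Deliver about 20 mW, measured below the objective, before and after topical 1 mM tetrodotoxin. Confirm that spiking has stopped, and score surviving responses as monosynaptic. Omit the 4-aminopyridine customary in slices, since it promotes seizures and terminals lit this strongly in vivo release without it.

Find the pre-drug delay that divides the two classes, usually about 5 ms. Check that it separates them well on your microscope, then apply it to untreated cells without changing the light.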